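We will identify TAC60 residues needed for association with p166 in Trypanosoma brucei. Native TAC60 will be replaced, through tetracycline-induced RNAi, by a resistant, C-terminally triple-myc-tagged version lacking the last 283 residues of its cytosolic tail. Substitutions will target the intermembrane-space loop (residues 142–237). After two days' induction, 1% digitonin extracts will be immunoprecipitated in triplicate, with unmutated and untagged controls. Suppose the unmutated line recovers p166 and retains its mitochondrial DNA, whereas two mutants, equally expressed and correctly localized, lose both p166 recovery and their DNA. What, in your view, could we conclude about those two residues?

You could conclude that each residue is required for TAC60 to associate with p166 and to support mitochondrial DNA retention.

The truncation and tag would matter if they disabled the starting construct. However, the unmutated version recovers p166 and maintains the DNA after native TAC60 is depleted, so it performs both functions being tested. The mutants share that background, leaving the substitutions as the relevant difference. Equal expression and correct localization argue against degradation or mistargeting, while the untagged control establishes specific recovery.

The residues could contact p166 directly or shape its binding site. Either way, the results strongly support this association being needed for mitochondrial genome inheritance.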